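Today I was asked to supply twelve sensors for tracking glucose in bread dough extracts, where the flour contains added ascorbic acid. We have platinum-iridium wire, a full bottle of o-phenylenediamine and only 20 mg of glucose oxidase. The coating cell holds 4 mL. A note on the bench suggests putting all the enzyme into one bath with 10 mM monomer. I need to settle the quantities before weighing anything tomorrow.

I should make the bath 300 mM in monomer and use just 4 mg of enzyme, giving 1 mg/mL. At that strength of monomer, spending the whole vial would probably buy no extra signal.

The bench note is tempting because it offers so much enzyme for each monomer molecule. But that proportion does not tell me what gets trapped in working form. I could end up with roughly fifty times less sensitivity, and the wires would still shut out ascorbic acid convincingly.

Other groups have had mixed outcomes, so I will spend another 4 mg on a 10 mM bath as a check. Several wires from each will get 15 minutes at +0.7 V versus saturated calomel, followed by a full glucose calibration. Fitting current density to J = Jmax/(1 + KM/[glucose]) will give me Jmax as a clue to loading and Jmax/KM as sensitivity. I will make the twelve from whichever bath yields the lower ascorbate current relative to glucose current at the levels in our extracts.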